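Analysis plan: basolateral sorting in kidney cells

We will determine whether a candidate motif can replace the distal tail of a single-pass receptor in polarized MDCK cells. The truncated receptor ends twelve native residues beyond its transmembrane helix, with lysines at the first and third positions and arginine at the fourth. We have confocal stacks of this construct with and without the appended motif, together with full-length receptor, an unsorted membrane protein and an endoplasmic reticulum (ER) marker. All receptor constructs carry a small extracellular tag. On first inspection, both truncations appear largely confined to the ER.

A working motif can appear inactive when a cut removes the basic residues that help seat the preceding helix. Our truncations retain three such residues, so that explanation does not apply and no junction repair is planned.

We will divide background-subtracted basolateral signal by whole-cell signal, average within independent cultures, and compare both truncations with the references. If ER retention is confirmed, we will report that the motif is insufficient to restore delivery in this construct. Follow-up work will examine the deleted region for folding or export requirements.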